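When larvae of the coral Lobactis scutaria are vitrified (cooled rapidly into a glass instead of ice) on steel mesh and rewarmed, the survivors look and swim normally, yet are much smaller than untreated larvae. For five-day-old larvae protected with propanediol, dimethyl sulfoxide and trehalose, a typical swimmer has roughly a third to a half of the usual volume. Length understates the loss, because a same-shaped body with one third the volume is still about 70% as long. This matters whenever you score survival after cryopreservation by dividing swimmers by larvae loaded, since that assumes each swimmer comes from a different larva.

The likely reason is that larvae crack into pieces that keep swimming, so one larva can be counted more than once. Alternatively, each larva may shrink or shed damaged tissue and leave one smaller swimmer, in which case the count still reflects surviving individuals. Either way, normal shape and movement do not show that a larva came through whole. Nor does finding fewer swimmers than you loaded, because deaths can mask splitting.

A workable approach is to measure size alongside the count. At 24 hours after warming, count only normally shaped bodies that swim directionally, excluding stationary, spinning and irregular pieces. Photograph swimmers and untreated larvae of the same batch and age with a stage micrometer, in a shallow well with a flat meniscus. Fit an ellipse to each outline and approximate the body as an oblate spheroid, V = (4/3)πb²c, where b is half the major axis and c is half the minor axis. Then compare the histograms and medians. This reveals a size shift, but it neither separates splitting from shrinkage nor gives a corrected survival figure, so do not use the volume ratio as an overcount factor.

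If you need to know whether larvae are being counted twice, vitrify some singly and recover each in its own well. Compare the swimmers per well at 24 hours with the one larva loaded, since more than one shows splitting.

The coral Fungia fungites appears to yield small swimmers too. How far the size loss extends to other species, ages, cryoprotectants or laser warming isn't established. Ordinary counting is reasonable where swimmers match controls in volume, or where you only need to know whether anything survives. By default, report the result as swimmers recovered per larva loaded, give their volume relative to controls, and do not assume that each swimmer is one intact survivor.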